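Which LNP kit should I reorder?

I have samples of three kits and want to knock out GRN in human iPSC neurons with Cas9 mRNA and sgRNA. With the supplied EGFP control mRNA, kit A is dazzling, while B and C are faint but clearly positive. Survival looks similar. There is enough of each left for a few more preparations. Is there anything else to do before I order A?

Spend the leftovers on comparing editing, including B and C. Success with short EGFP mRNA need not carry over to long Cas9 mRNA plus guide, and a far brighter kit can edit substantially worse. How commonly the order flips is unclear.

Put identical Cas9 mRNA and modified guide, at equal mass, into each kit. Run triplicates at a shared dose and a lower one, then sequence around two weeks later. Choose by mean indel fraction and survival, and reorder once new particles and neurons confirm the choice.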